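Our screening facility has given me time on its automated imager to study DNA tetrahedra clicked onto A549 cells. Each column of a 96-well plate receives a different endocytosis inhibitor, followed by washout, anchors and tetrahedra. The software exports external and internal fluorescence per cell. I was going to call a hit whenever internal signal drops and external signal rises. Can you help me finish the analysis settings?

Your external signal comes from tetrahedra captured from the medium and not yet taken in, and that pool feeds the internal signal. Their sum is free to change. Pretreatment can reduce capture even through click anchors, so plan for both readouts to drop. Your rule could then reject every working inhibitor, while scoring internal signal alone would reward drugs that merely reduce binding.

Have the software subtract background and divide each channel by its same-plate vehicle mean. Flag wells whose internal ratio is well below their external ratio. Label similar declines as possible attachment effects.

Because uptake need not track binding proportionally, reserve vehicle wells for a tetrahedron titration. Fit internal against external signal, and call a hit when replicate wells fall clearly below the fit. Exclude doses that harm cells, and keep buffers and timing uniform.

This behaviour is not established for your shape or cell line, so test binding at 4 °C. Retest hits with a second anchor and with none before naming pathways.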